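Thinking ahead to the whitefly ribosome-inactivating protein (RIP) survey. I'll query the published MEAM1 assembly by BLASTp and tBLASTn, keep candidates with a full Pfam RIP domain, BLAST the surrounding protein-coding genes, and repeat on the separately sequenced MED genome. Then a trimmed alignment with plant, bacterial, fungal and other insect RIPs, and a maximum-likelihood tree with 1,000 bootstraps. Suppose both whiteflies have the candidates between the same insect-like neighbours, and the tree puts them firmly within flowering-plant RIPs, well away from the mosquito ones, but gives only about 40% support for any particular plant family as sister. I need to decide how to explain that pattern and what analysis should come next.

Assemblers join reads by overlap, so they can occasionally attach foreign sequence, such as food-plant DNA, to an insect scaffold. Such errors are particular to an assembly. Separately sequenced and assembled MEAM1 and MED genomes would hardly put the same contaminant between the same insect neighbours, so the shared position supports real integration.

The tree then gives the direction. Nesting firmly within flowering-plant RIPs, far from the mosquito sequences, is best explained by horizontal transfer from a flowering plant into a whitefly ancestor before MEAM1 and MED diverged, independently of the mosquito genes. The 40% support leaves the donor family unresolved, which is unsurprising for one short, divergent domain, and does not weaken the well-supported broader placement.

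Next I'll search other Bemisia species and more distant whiteflies, such as Trialeurodes, for the genes and their flanking loci to bracket when the transfer happened. Denser plant sampling may narrow the donor, while dN/dS and RNA-seq data will indicate whether the genes are under purifying selection and expressed.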